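Can a control do part of the treatment's work?

Electrophysiologists add chelators to remove trace zinc when recording the proton channel Hv1. In HEK293T cells, the chelator itself makes the channel open more readily. Albumin, a real activator, then seems to do nothing, probably because both favour the same activated state.

Cells infected with Chlamydia accumulate methyl marks on their histones. Changing the medium to deliver a compound lowers those marks even in solvent-only wells, possibly by resupplying the enzymes that erase them. Less signal remains for the compound to remove.

In each case, the baseline has shifted toward the effect being sought.

**Exercise**

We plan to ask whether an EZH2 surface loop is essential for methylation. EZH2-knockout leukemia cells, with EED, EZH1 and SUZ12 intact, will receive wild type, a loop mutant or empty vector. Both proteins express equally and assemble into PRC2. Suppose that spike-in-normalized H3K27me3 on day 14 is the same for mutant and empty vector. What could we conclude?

**Solution**

The reference cells have had two weeks to adjust to a missing protein, and an adjustment that imitates the treatment will conceal it. Leaving the knockout unrescued corresponds to adding chelator or fresh medium, and the mutant corresponds to albumin or the compound. Equal signals could mean that weak mutant activity in one culture matches compensation in the other. Calling the loop essential would be premature.

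EZH1 protein rises when EZH2 is lost and drops when EZH2 returns, even in inactive form. Unrescued cells thus appear to have extra background, although the link is a correlation from one line.

A chelator or medium change can be omitted, but this assay needs its knockout. Instead, give the baseline cells catalytically dead EZH2 Y731F, verify matched expression and assembly, and define their signal as 0%. A mutant that retains activity should lie reproducibly above that zero, even if it ties with empty vector.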